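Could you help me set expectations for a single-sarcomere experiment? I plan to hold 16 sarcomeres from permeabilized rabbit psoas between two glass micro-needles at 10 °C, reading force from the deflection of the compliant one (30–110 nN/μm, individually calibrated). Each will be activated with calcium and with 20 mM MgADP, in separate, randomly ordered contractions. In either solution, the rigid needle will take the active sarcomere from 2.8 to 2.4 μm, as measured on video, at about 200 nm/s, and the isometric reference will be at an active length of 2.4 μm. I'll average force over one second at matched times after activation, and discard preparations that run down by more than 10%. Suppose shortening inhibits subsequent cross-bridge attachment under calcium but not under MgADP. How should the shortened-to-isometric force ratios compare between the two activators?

I first wonder how isometric the reference really is. A force of a few tens of nanonewtons bends these needles by several tenths of a micrometre, so the sarcomere can shorten during force development unless the rigid needle compensates. That could depress the calcium reference somewhat and narrow the contrast. To erase it, though, the inhibition would have to be nearly saturated before the ramp, which adds 0.4 μm of shortening under high load. I think that unlikely, and matching active lengths on video removes any difference in final overlap.

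I also consider that MgADP slows cross-bridge cycling, so force will recover more slowly after the two-second ramp. Sampling during recovery could mimic depression, but this is a transient, and I would simply place the matched one-second window after force has levelled off in both solutions. Differences in absolute force between activators divide out, since each has its own reference.

I therefore expect a shortened-to-isometric ratio below 1 with calcium, perhaps 0.7–0.9 as a rough estimate, and close to 1 with MgADP. Within each sarcomere, the MgADP ratio should generally be the higher one.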